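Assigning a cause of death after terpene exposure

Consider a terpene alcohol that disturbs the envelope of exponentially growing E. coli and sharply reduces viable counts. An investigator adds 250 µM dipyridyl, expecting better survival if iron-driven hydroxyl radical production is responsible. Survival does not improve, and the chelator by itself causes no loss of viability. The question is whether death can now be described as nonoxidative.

That description requires two further measurements. First, use hydroxyphenyl fluorescein cytometry, with dye-free controls, to demonstrate that dipyridyl reduces the radical signal during terpene exposure. Otherwise, absent protection is uninterpretable. Second, test the terpene alone in oxygen-free cultures. Fully retained lethality shows that reactive oxygen is unnecessary.

Both are needed because dipyridyl can amplify a membrane-active compound's radical signal, DNA damage and killing without being toxic itself. How often this occurs is unknown, and it protects against some terpenes under some conditions, so verify its behavior with yours.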